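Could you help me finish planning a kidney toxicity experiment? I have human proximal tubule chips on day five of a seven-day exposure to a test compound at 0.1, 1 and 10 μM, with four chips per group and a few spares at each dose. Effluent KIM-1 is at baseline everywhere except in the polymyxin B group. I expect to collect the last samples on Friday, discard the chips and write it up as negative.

Keep the chips, because Friday's most useful measurement is inside them. KIM-1 depends on expression and shedding, and can remain at baseline tenfold above a concentration that kills cells. A polymyxin B response cannot exclude that for your compound. Such misses are sparsely documented, so test for one directly.

First, stain every group, including controls. Run 2 μM calcein AM, 4 μM ethidium homodimer-1 and 50 μM Hoechst 33342 through at 5 μL/min for 20 minutes, then hold at 37 °C for 10 minutes. Score three or more random regions per tubule. Percent viability is 100 × (nuclei − dead cells) / nuclei, and chips are your replicates.

Second, establish delivery. Submit inlet medium, effluent and lysates for LC–MS/MS of parent and metabolites, and dose a cell-free chip to estimate device losses.

Third, use spare chips for RNA sequencing, following up altered pathways functionally.

Increased death means injury regardless of KIM-1. A negative write-up needs negative direct measures and confirmed exposure, ideally in several donors. Without those checks, injury is undetermined.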